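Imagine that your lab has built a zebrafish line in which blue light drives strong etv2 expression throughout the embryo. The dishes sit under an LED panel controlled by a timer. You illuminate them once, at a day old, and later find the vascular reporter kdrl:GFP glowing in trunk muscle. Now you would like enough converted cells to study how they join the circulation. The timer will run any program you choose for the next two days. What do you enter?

Many of you will say morning and evening, every day. After all, Etv2 activates kdrl. But the embryo normally uses Etv2 briefly, and supplying it repeatedly can destroy the response you already had. With heat induction, one pulse gives robust ectopic GFP, while four pulses 12 hours apart give essentially none. Heat alone doesn't explain that loss, so swapping the bath for a lamp offers no assurance of safety. Enter one pulse as your starting program.

Then work outward from it. First, give that pulse at different ages. Fast muscle should respond at about 22 to 30 hours. Afterward, you can do harm without recruiting any more fibers.

Second, measure how long the protein and transcript last and when GFP appears. Switching off the lamp doesn't remove the message. If it lingers until the next exposure, your pulses amount to nearly continuous expression.

Third, and this matters most, compare one, two and four pulses side by side. Start them at the same age, image them at the same age, and illuminate siblings without the inducible transgene equally. You need this test because the evidence is qualitative, comes from heat induction at one spacing, and doesn't establish a mechanism. Weaker or muscle-restricted expression might behave differently.

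Fourth, look at the whole animal. Dim native vessels or swelling around the heart should make you suspect toxicity or lost identity. Follow individual cells, stain for apoptosis, and look again after a longer recovery to tell death from delay.

Fifth, establish conversion with a lineage label and perfusion. Only a small share of green fibers will ever carry blood, and they need VEGF signaling to survive and mature.

Finally, if you take this into cultured human cells, add several days of continuous induction, with and without withdrawal, and score early and mature markers. Those cells can convert with ETV2 still on, and we don't yet know why they differ.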